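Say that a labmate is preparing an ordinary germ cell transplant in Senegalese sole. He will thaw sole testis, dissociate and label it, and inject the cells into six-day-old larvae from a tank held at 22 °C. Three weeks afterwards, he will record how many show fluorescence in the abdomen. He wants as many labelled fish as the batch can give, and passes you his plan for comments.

The change that will help him most is to wait about four days. Sole take up these cells best as they enter metamorphosis, which at his temperature means around day 10 and a length of 5.2 mm. About one in four should then be labelled at his count, with survival like that of uninjected siblings. His present date would yield fewer than half as many, and so would postponing to day 16 or 20. He should leave the tissue frozen, watch the tank, and inject when metamorphosis begins.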